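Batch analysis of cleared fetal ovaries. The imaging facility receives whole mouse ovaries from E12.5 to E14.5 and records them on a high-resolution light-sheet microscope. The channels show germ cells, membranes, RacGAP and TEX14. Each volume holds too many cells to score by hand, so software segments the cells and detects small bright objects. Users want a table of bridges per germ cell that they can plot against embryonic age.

The usual first attempt is to keep only objects where RacGAP and TEX14 colocalize. That filter discards about half of E12.5 bridges and few at E14.5, because TEX14 is recruited gradually. The resulting curve rises even when connectivity is constant.

1. Confirm that the images resolve 1 µm objects, with z-spacing of at most 0.5 µm, so that bridges are not skipped.
2. Detect candidates in the RacGAP channel. Never use TEX14 for detection or filtering, or young bridges will drop out.
3. Retain rings and bars connecting two segmented germ cells, and inspect a sample at each age, because midbodies and remnants also stain.
4. Measure TEX14 on the retained objects. Accept patches as positive, since early rings are incompletely coated.
5. Export bridges (B), TEX14-positive bridges (T) and germ cells (N) per ovary. Plot B/N for abundance and T/B for maturation, because T/N mixes the two.
6. Check T/B by eye in each group, since the expected values come from sparse evidence and may vary with antibodies and staging.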